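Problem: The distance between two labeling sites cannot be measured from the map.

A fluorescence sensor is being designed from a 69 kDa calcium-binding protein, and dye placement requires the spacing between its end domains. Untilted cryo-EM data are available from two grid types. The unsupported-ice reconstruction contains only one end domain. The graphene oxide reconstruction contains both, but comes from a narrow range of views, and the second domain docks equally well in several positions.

The telling detail is that the second domain comes and goes with the grid type. Most unsupported molecules may be damaged or disordered there, while an overlooked intact fraction offers the angles needed to fix its position. Docking into the smeared map cannot supply that information.

Remedy: Using the graphene oxide averages as a guide to completeness, revisit all unsupported particles, including discards. Exclude the large classes lacking the domain. Increase the number of 2D classes and reclassify until new complete views stop appearing, retaining sparse classes with clear secondary structure. Do not substitute 3D classification, which may sort these particles less cleanly.

Where the views complement those on graphene oxide, combine the intact particles, remove duplicates and refine. Measure the spacing only once directional resolution is reasonably even and both domains remain clear.

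Limits: This recovery has not been widely tested, so check your intact fraction. If complete classes are missing or add no angles, record a trial at 30–35° tilt. Signal drops and outcomes vary, but maps can improve at this mass. Require detailed new views and better density before extending the collection.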